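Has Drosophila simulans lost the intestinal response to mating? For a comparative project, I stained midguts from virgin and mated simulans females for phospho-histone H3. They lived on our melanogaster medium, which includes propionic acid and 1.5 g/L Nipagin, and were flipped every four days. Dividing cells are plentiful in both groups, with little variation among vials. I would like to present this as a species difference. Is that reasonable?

Best answer: Announcing a lost response now could mistake stimulated virgins for unresponsive mated females. In melanogaster, virgin vials sometimes develop a microbial slime on this sort of medium, probably because they have no larvae turning it over. Microbial stress makes intestinal stem cells divide, which can shrink or even reverse the mating difference. Tight replicates are no reassurance, since most virgin vials may spoil alike. The same is plausible in simulans, but you will have to check.

1. Keep some virgins exactly as before, with the same crowding, temperature and flipping schedule. Examine the food every day for a glistening or tacky layer.
2. Should that layer appear, cook medium with about 3 g/L Nipagin and give it to virgins and mated females alike, with the same amount of solvent. This figure comes from fly room practice and has not been formally optimised. Verify that your species survives and lays normally on it, and remember that it may change the gut flora.
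3. Flip both groups every 24 to 48 hours, and sooner if the layer comes back.
4. Write down each vial's condition at every flip. Decide before staining that slimy vials are ineligible, and state the number removed from each group.
5. Count mitoses at defined times after mating, average within vials, and estimate the mated/virgin ratio from those averages. Add a cumulative measure of replacement if you have one for simulans.
6. Run both groups on the former regime alongside, as a diagnostic. Virgin counts that fall on clean food and expose a difference point to husbandry.

If the original food stays clean and virgin counts prove low, extra preservative is unnecessary. When both groups are low, verify insemination, try other sampling times and include a responsive melanogaster strain. A species difference becomes credible when that strain responds and clean simulans cultures give a confidence interval excluding any meaningful rise.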